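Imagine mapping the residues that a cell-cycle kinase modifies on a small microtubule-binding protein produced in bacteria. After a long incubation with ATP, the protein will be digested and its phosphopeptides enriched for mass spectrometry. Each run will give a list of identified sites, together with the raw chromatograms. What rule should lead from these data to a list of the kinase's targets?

A site enters the list when a spectrum is collected and assigned to a phosphopeptide. Nothing in that process requires the added kinase to have acted. Indeed, with bacterially made α-synuclein, about half the sites identified with PKR also appear with ATP alone. Other labs' results are mixed, so your preparation needs its own kinase-free reactions.

How many? If a site is detected with probability p per run, it escapes n independent controls with probability (1 − p)^n. For p = 1/3, one control misses it about 67% of the time, and three miss it about 30% of the time. Use at least three separate reactions per condition, identically digested, enriched, measured and searched, with a blank and the controls injected first.

Since even three can miss a site, subtracting lists is unreliable. When controls show sites, a reasonable first attempt uses amounts instead. Spike equal β-casein before digestion and calculate R = phosphopeptide area / β-casein area in every run, with or without an identification.

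Credit sites whose R rises reproducibly beyond replicate scatter, keeping the others as possible targets. With clean controls, assign reproducible sites directly to the kinase preparation.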